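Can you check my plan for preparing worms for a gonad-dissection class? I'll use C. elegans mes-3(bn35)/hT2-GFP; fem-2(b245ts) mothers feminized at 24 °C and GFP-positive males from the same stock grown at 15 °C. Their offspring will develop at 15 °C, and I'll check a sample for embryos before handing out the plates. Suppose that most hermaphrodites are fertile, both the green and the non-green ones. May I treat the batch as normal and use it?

Yes, that is the expected outcome with the males you are choosing. Their GFP shows that they carry the balancer and its functional mes-3 copy, so they are heterozygous fathers. Such fathers sire mostly fertile hermaphrodites even with these mothers and temperatures. That includes the non-green offspring, which are mes-3 homozygotes but receive MES-3 from their mother.

Widespread sterility arises in this background when the father is a GFP-negative mes-3 homozygote. Then most offspring of both genotypes are sterile, probably because his sperm chromosomes arrive without H3K27me3. A largely fertile brood from that kind of father would be a reason to check the mothers' genotype and temperature history before crediting zygotic rescue.

Your fathers have MES-3, so the concern does not apply, however the defect is transmitted. You have nothing to troubleshoot and no need for an extra cross to supply a dissection class. Do your usual check for embryos, pick gravid adults, and give the batch to the students.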